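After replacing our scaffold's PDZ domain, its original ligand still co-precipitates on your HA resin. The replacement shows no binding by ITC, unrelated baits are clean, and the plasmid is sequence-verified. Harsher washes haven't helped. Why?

Most likely, your swapped scaffold oligomerizes with endogenous wild-type scaffold, whose intact PDZ domain brings the ligand along. Alternatively, the ligand contacts another part of the scaffold, directly or through a partner. ITC on the isolated replacement would miss both, and either complex can survive harsh washes. Your clean unrelated baits make binding to the HA resin itself unlikely.

First, blot the eluate for endogenous scaffold, distinguishing it by size or with an antibody against the original PDZ domain. Then repeat the IP in knockout cells, or after knockdown targeting a UTR absent from your construct. If the ligand disappears, use that background from now on.

In the same experiment, include a scaffold with the PDZ domain deleted and a ligand lacking its PDZ-binding motif, usually the last few C-terminal residues. If binding survives the domain deletion but needs the motif, another PDZ domain is probably responsible, either in an associated protein or elsewhere in your scaffold. If it needs neither, map the second contact with truncations. If only the swap binds, suspect misfolding, lower its expression and clear the lysate at 100,000 g for 30 minutes.

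Return to your normal washes for these comparisons and normalize ligand to recovered HA bait, since partial loss is easy to overlook. If the bridge remains unidentified, try mass spectrometry on the eluate.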